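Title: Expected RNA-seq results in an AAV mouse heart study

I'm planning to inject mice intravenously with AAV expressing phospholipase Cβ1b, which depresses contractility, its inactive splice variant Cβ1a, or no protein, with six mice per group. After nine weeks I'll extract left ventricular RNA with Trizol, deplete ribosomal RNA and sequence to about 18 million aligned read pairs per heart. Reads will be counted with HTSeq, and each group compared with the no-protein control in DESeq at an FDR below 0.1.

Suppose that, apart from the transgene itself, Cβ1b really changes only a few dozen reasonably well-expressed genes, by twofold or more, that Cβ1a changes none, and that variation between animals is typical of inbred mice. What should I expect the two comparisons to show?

DESeq estimates each gene's variance by sharing information across genes, and packages do this differently, so you might wonder whether edgeR or limma-voom would give another picture. Those differences matter most with two or three replicates, low counts or effects near the significance threshold. You have six mice per group, adequate depth and large changes in well-expressed genes. With a biological coefficient of variation of roughly 10–20%, the standard error of a log2 fold change is roughly 0.1–0.2, so a twofold change lies about five to ten standard errors from zero. Any standard package should find essentially the same genes, differing only over a few borderline calls.

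For Cβ1b against control, expect a short list of a few dozen genes containing most or nearly all of the real changes, with the correct directions and approximately correct sizes. At an FDR of 0.1, a few additional entries may be false positives, usually among the weakest calls.

For Cβ1a against control, expect essentially nothing beyond the transgene, with perhaps an occasional stray gene. Provided the transgene reads map to your reference, Plcb1 should be strongly increased in both comparisons, because gene-level HTSeq counting pools the two splice variants.

The overall picture will be a small, clear transcriptional response specific to Cβ1b, while the Cβ1a hearts look like controls apart from the gene you delivered.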